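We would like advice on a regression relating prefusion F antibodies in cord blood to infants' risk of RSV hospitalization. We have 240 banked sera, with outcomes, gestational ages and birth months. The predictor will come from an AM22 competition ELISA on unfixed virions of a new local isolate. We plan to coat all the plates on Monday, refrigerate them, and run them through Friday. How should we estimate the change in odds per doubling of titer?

Fix the plate schedule first. Many RSV isolates are less stable at 4 °C than at 20 °C, so refrigeration could deplete your prefusion target while total F looks intact. Regression cannot recover titers distorted that way.

Unless this isolate proves cold tolerant, coat daily for one to two hours at 20 °C and assay immediately. That timing is unvalidated, so track P/(P + T) against baseline on every plate, using background-subtracted AM22 (P) and palivizumab (T) signals from serum-free wells. Then fit a logistic regression on log2 titer, adjusting for gestational age and birth season.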